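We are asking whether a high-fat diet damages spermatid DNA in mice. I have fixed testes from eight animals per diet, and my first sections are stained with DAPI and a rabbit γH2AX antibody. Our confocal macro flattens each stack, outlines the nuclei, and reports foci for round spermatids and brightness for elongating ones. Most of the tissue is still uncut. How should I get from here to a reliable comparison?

The standard approach credits everything inside a DAPI outline to chromatin. However, the acrosome presses against the nucleus, and anti-γH2AX may cross-react with it. Differences in staging or acrosome shape could then create or hide a diet effect. Omitting the primary removes cross-reactive staining too, and bright sex bodies show only that the intended target is recognized.

The evidence is thin, and some labs see no such signal in round spermatids, so let your own tissue decide whether to mask.

1. Stain new sections for γH2AX with DAPI and peanut agglutinin at about 5 µg/mL. Exclude bleed-through with well-separated dyes, sequential scanning and single-stain slides.
2. Acquire stacks at about 0.3 µm spacing. Read individual planes and orthogonal views, since flattening superimposes acrosome and chromatin.
3. Examine every stage in normal testis for γH2AX tracing the acrosomal granule, cap or ridge, especially stages VIII and X–XI. This is the decisive step.
4. At stages with overlap, subtract a dilated acrosome mask from the DAPI mask. Base the dilation on measured blur, which is greater axially. At other stages, keep the entire nucleus.
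5. Call a round spermatid positive only for a focus inside that region. Start at twice nucleoplasmic background across two planes, and calibrate on untreated and irradiated tissue. Log cells with inseparable signals as unscorable.
6. For elongating spermatids, measure mean background-subtracted intensity in the region. Compare matched steps, because remodeling produces real γH2AX at roughly steps 9–12.
7. If you masked, validate the settings by comparing each mouse's results with no mask, your chosen mask and a wider one. Report excluded volume and unscorable cells by diet. An effect that masking removes may be acrosomal.
8. Confirm any remaining effect with an independent γH2AX antibody and TUNEL or comet. If you can obtain H2AX-null tissue, any staining there is nonspecific.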